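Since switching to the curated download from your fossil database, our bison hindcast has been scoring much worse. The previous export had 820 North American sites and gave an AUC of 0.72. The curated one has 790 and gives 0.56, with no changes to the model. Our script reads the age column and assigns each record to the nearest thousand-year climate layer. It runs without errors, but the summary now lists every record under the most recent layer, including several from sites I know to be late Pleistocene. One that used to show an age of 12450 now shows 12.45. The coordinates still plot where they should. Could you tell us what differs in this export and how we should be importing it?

The curated export evidently gives ages in thousands of years (ka), while your script expects years. It reads 12.45 as about twelve years old, so every record goes to the most recent layer without raising an error. Pleistocene bison are then scored against recent climate, which very probably explains the lower AUC.

Read the age column as a decimal number and multiply it by 1,000 into a new column before assigning layers. Do this before any rounding, and check whether the age limits and uncertainties need the same conversion. Your example should become 12,450 years and fall in the 12,000-year layer. Then extract the suitability values again, since any saved ones came from the wrong layer. The model does not need refitting.

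To confirm, join the two exports by record ID and check that the old age is 1,000 times the new one throughout. Then score only the shared records in each version. Where ages, coordinates and presence labels agree, the results should be identical. The full curated set will probably score near 0.72, although having 30 fewer sites may move it a little.

If a gap remains on the shared records, look for revised dates or identifications. If it appears only in the full sets, inspect the sites that were dropped or added. Also check in the export's field descriptions that ages are calibrated years before 1950, or otherwise match your climate layers. Your example suggests only the unit changed, but one record cannot establish that for the whole file.

Finally, make the age unit an explicit import setting, and have the script stop if the maximum converted age is below 1,000 years or all records land in one layer.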